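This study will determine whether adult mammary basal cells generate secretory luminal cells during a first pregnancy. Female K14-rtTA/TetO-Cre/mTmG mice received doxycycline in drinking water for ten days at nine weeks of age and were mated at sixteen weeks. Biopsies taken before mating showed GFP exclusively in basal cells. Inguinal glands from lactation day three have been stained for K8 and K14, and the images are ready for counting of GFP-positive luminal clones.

The primary outcome will be mean luminal clone density in induced mice minus that in never-induced mice of identical genotype, also collected on day three of their first lactation. Mice will be the replicates. Raw counts would overstate basal contribution because this driver can mark luminal cells during pregnancy without doxycycline, despite clean biopsies. As that leak is poorly quantified, controls will come from our colony. Small clones will be reported as probable leak unless they exceed this background, and any excess will require independent confirmation of basal origin.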